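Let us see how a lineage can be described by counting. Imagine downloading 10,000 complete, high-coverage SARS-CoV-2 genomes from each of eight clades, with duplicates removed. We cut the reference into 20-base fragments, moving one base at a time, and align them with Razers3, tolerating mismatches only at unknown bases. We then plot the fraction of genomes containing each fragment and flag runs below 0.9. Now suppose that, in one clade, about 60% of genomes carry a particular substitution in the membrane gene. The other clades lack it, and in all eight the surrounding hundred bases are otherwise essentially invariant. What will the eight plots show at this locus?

I'll start with the substitution and follow it into the count. A 20-base window moving one base at a time covers any given position exactly 20 times. Since the fragments come from the reference, each of those 20 has one real mismatch against a carrier genome and is rejected, while noncarriers match them all. Removing duplicates could shift a variant's frequency, but I take the 60% to describe the set being counted.

Could fragment length decide whether I see this mutation? Longer fragments can pick up neighbouring variants, but the surrounding hundred bases are essentially invariant, so there is nothing to pick up. Very short fragments could find a substitute match elsewhere. However, there are about a trillion possible 20-mers and only about 60,000 positions across both strands, making a chance match roughly one in twenty million per fragment. A modest change in length would therefore alter the width of the dip and leave its depth alone.

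The other route by which a carrier could be counted as a match is an unknown base. An N at the mutated position would be forgiven, and long runs of N could attract spurious hits if unlimited wildcards were allowed. To lift the fraction from 0.4 to 0.9, though, five in six carriers would have to be miscounted. With high-coverage genomes and alignments anchored by real sequence, I expect only a slight effect.

So I expect the affected clade to show a sharp, flat-bottomed dip to about 0.4 across 20 consecutive fragments, comfortably flagged. If the substitution is at position p and I plot by fragment start, the dip runs from p minus 19 to p, with those fragments together spanning 39 bases. The curve returns to about 1.0 on either side, and the other seven plots stay near 1.0 throughout the locus.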